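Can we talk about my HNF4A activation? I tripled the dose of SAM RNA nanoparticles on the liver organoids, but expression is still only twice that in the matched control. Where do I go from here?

I'd go back to the original dose and check delivery first. Nanoparticles penetrate Matrigel and intact organoids poorly, so twofold overall could be strong activation in a few outer cells. Deliver GFP mRNA in the same formulation, then dissociate and run flow at 24 hours. If only a minority are positive, treat small fragments or single cells in suspension for about four hours with 10 µM Y-27632, then re-embed.

The next possibility is a ceiling. Liver organoids often express plenty of HNF4A already, and active genes may only rise two or threefold with CRISPRa. In the same experiment, include a proven guide for a silent gene and compare baseline HNF4A with primary hepatocytes. Strong control activation with a hepatocyte-like baseline suggests there's little room left.

Excess MS2-p65-HSF1 can also shrink the fold change by activating some promoters without a targeting guide. HNF4A may not be susceptible, so compare scrambled guide and untreated organoids. If scrambled is higher, titrate that mRNA separately, starting near 0.8 : 0.00625 : 1 by mass (dCas9-VP64 : MS2-p65-HSF1 : guide).

If delivery is good and the baseline is low, look at the guides and timing. HNF4A has two promoters, with P1 dominant in adult hepatocytes, so a total transcript assay can hide induction from one. Try three or four pooled guides within 200 bases upstream of P1, and use isoform-specific primers at 24, 48 and 72 hours.

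Measure downstream genes such as APOC3 and TTR too, because twofold may already be enough. If you need more, deliver HNF4A mRNA directly, or use an inducible lentiviral construct for expression lasting beyond a few days.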